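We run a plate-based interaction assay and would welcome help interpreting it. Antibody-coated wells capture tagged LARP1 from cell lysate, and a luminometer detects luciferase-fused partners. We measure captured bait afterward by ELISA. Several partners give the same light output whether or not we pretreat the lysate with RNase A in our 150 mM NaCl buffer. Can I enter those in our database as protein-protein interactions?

Run another plate first. At your salt concentration, densely packed mRNA-protein complexes may protect their RNA, leaving RNA-linked partners glowing as brightly as ever.

Pretreat lysates with 100 µg/mL RNase A at 150, 450 and 600 mM NaCl, alongside enzyme-free samples at all three. Capture, wash and read every well alike. Normalize luminescence to bait, then divide each treated value by its salt-matched control.

Use the highest salt that preserves control binding. Values well below one indicate RNA linkage, whereas values near one across the series support protein mediation. Signal lost without enzyme cannot settle the question.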